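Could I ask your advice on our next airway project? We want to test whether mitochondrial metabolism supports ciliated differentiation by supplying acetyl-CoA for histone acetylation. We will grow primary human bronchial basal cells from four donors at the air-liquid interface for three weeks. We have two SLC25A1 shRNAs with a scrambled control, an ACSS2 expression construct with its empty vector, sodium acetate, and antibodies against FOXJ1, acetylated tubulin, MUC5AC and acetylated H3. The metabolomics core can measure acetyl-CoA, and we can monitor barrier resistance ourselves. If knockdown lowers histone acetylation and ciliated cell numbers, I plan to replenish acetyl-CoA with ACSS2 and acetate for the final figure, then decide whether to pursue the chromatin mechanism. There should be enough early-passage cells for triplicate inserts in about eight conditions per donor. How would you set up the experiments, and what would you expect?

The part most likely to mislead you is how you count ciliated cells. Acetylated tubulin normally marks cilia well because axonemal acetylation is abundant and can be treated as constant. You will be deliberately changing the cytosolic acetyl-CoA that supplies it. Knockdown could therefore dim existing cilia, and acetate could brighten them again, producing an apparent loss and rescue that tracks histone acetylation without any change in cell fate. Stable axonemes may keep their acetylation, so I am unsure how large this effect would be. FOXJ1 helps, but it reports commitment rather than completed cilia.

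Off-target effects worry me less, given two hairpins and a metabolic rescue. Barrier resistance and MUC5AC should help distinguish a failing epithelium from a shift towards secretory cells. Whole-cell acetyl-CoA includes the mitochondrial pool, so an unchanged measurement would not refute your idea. The rescue needs similar scrutiny. Does it replace what the knockdown removes? You remove exported citrate but supply acetate, assuming that acetyl-CoA from either source serves the same purpose.

That assumption seems reasonable, and its failure emerged only through experiment, on evidence that is still limited. In SLC25A1-depleted airway cells, ACSS2 can raise total acetyl-CoA, yet with acetate it tends to reduce ciliation further. Separate pools are one suggested explanation, and harm from overexpression is another. A failed bypass therefore could not exclude your mechanism.

I would run scrambled, both hairpins, one hairpin with shRNA-resistant wild-type SLC25A1, the same with transport-dead SLC25A1, and an ACLY knockdown. Use the last two conditions for ACSS2 plus acetate in control and knockdown cells, which will show whether it harms your cultures. Score FOXJ1 alongside an acetylation-independent cilia stain such as β-tubulin IV, treating donors as replicates. Pursue chromatin if only the working carrier restores H3 acetylation and ciliation and ACLY loss reproduces the defect, whatever acetate does.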